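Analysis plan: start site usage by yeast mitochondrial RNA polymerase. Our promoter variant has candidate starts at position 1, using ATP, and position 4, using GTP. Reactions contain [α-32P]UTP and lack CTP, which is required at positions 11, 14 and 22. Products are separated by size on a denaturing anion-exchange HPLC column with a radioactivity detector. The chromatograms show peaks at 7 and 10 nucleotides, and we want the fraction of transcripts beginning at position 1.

The first two CTP positions are three nucleotides apart, and so are the starts. A transcript from position 4 that passes position 11, through misincorporation or trace CTP, halts at 10 nucleotides, exactly the upstream length. Sizing on a column is therefore as ambiguous as sizing on a gel, and peak areas give only a ceiling on upstream use.

We will run matched reactions with [γ-32P]GTP or [γ-32P]ATP as the sole label, without phosphatase and with inactive-enzyme controls for kinase activity. GTP label in the 10-nucleotide peak will identify read-through, and its long-to-short area ratio will define r.

From the body-labeled trace, S will be the short peak's area divided by its number of labeled phosphates. Downstream RNA is D = S(1 + r). Upstream RNA is U = (long-peak area − rSn)/m, where n and m count labeled phosphates in the read-through and upstream products.

We will report U/(U + D), provided further read-through is negligible and turnover is similar. Without end-label data, we will report a range from zero to the apparent share.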